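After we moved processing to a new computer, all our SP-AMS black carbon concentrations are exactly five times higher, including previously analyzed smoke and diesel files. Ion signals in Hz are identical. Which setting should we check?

Check the relative ionization efficiency (RIE) for black carbon. It is typically about 0.2 relative to nitrate, and concentration scales inversely with it, so changing from 1 to 0.2 gives exactly five times the mass from identical signals.

The correct value depends on your calibration. If you entered an ionization efficiency measured directly with Regal Black, the RIE should be 1, and using 0.2 counts the lower sensitivity twice. If you entered the nitrate ionization efficiency, you need your measured black carbon RIE, and the old results may be the wrong ones.

For a quick test, compare organics in one file on both computers. If they are unchanged, look at the black carbon entry in the SQUIRREL or PIKA batch table, checking the RIE first and then the collection efficiency. If they are also five times higher, check the shared ionization efficiency, flow rate and any dilution factor. If the old computer is gone, a saved Igor experiment should still hold its settings.

Once you have corrected the value, process a Regal Black calibration as an ordinary sample, with a collection efficiency of 1, and confirm that you recover the delivered mass. Save those settings as a template, since a fresh installation loads the defaults.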